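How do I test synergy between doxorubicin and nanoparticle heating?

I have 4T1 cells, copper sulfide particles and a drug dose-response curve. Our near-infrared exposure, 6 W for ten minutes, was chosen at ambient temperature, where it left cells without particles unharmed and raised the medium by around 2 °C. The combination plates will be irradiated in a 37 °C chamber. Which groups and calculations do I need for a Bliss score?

**Best answer**

First find out what power your cells tolerate in that chamber without particles, starting at about 0.6 W. Expect substantial killing from 6 W alone. A 37 °C start can shrink the usable power by a factor of about three to five, and your score could then describe the drug's interaction with laser injury.

Putting 37 + 2 °C into a thermal dose formula will give false reassurance. The monolayer may get hotter than the bulk liquid, and you have given up about 15 °C of headroom. The mechanism is unsettled and the factor may differ on your rig, so check it directly:

1. Try 0, 0.6, 1.2, 1.8, 2.4 and 3 W for ten minutes, using the plates and volumes intended for the combination. Note the starting temperature and power per beam area.
2. Read metabolic activity a day later. Subtract blanks and normalize to unlit wells that spent the same time in the chamber. Add cell counts and a death stain, since staining alone can miss lost cells.
3. Take a power below where viability begins falling, with at least 90% retained over three independent runs. Go lower if 0.6 W fails.
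4. Separately establish a particle dose that is harmless in the dark. Load, wash, and compare no treatment, light, particles, and particles plus light. Only the last should reduce viability.
5. Cross those four groups with your doxorubicin series, including vehicle. Use a particle dose that gives partial killing under light, so extra killing remains detectable.
6. Multiply the surviving fraction for drug alone by that for particles plus light. This is the Bliss expectation. Subtract the observed survival with all three, and a reproducibly positive difference suggests synergy.

Check the drug-plus-light wells before crediting that difference to the particles.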